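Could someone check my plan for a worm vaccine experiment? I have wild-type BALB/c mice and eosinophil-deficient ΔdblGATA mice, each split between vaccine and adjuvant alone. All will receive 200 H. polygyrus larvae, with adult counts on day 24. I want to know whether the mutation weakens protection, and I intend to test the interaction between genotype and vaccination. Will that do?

Yes, keep your four groups and test the interaction. That design runs into trouble when monocytes or macrophages are impaired, because unvaccinated animals can die with intestinal bleeding as larvae emerge on days 7–9, removing a control group. Your mice lack eosinophils, and such deaths have not been reported for that deficiency, so normal welfare monitoring is appropriate. Calculate protection within each genotype as 1 − (vaccinated mean / control mean). When counting, inspect the gut wall too, since vaccinated eosinophil-deficient mice can retain live worms there after clearing the lumen.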